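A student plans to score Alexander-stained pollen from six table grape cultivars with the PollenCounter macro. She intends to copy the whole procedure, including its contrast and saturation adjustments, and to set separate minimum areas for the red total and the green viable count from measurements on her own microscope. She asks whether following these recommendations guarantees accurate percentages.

Small fuchsin-stained blobs in grapevine pollen register in green but not red, so counting any inflates viability.

**Where should her minima sit?** Red's must retain aborted grains, while green's belongs just below the smallest viable grain.

**Is success guaranteed?** No. The complete package agrees closely with hand counts across many cultivars, but blob-rich samples may contain blobs as large as viable grains.

**How should she decide?** She should compare shared and raised minima with hand counts in each cultivar, including blob-rich images, and inspect what disappears. If viable grains vanish, she lowers green's minimum. If blobs still pass, she counts those samples manually.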